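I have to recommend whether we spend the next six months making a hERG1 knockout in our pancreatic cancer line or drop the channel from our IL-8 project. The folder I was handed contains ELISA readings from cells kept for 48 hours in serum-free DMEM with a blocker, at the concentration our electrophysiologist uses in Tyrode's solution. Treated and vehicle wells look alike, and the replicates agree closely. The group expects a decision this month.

Dropping the channel would assume that it was blocked in those wells, and nothing in the folder shows that. A dose that works in Tyrode's can lose much of its effect in medium within minutes, even when freshly added without serum. Underdosed wells can agree beautifully. For now the result is inconclusive, and my recommendation depends on measuring block in our DMEM.

First, I'll prepare a series from the existing dose to several tens of times higher. Each concentration goes into fresh Tyrode's, into DMEM held at 37°C for 15 minutes, and into DMEM left on our cells for 48 hours. Drug-free medium gets the same handling.

Second, we'll apply these to voltage-clamped cells stably expressing hERG1. We'll hold at 0 mV for 10 seconds and read the tail at −120 mV, checking that conditioning at −70 mV largely removes it.

Third, I'll compute percentage block as 100 × (1 − current with drug / current without drug). A shortfall at 15 minutes suggests a rapid effect of the medium, and a further decline suggests breakdown or depletion. I can't substitute a standard multiplier, because the evidence for this loss is narrow and its cause is unsettled.

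Fourth, if the old dose still blocks strongly after 48 hours, the existing null counts. If it doesn't, I'll repeat the ELISA across doses reaching one that does, and see whether IL-8 follows the block measured in medium.

Fifth, higher doses may also inhibit EAG channels. I'll treat a line that has those but lacks hERG1, including at the top dose, and its secretion should stay unchanged. I'll also try a second blocker, normalize to cell counts, and assay another secreted product for general suppression.

A specific fall that tracks block would justify the knockout. Unchanged IL-8 under verified strong block would justify dropping it. If we can't achieve strong block, these wells cannot rule the channel out.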